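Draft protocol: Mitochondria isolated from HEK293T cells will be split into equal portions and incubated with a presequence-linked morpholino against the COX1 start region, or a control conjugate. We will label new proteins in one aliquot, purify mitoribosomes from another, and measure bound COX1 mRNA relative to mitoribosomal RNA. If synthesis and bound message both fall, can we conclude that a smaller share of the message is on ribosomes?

Comments: Uneven ribosome recovery is already handled by the rRNA reference. A subtler issue is reading a bound amount as a bound share, which misleads whenever a treatment shrinks the whole pool. In intact human cells, blocking COX1 can deplete its mRNA and exaggerate a loading defect, although labs' results with translation inhibitors are mixed and any work in cells needs its own check.

You, however, add the morpholino after isolating the organelles, where silencing leaves mRNA levels unchanged. With the pool steady, your conclusion would stand. Proceed as drafted:

1. Incubate matched portions with each conjugate.
2. Confirm from the labeling that COX1 synthesis falls selectively.
3. Normalize bound COX1 mRNA to mitoribosomal RNA.
4. Report a decrease as reduced ribosome association.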